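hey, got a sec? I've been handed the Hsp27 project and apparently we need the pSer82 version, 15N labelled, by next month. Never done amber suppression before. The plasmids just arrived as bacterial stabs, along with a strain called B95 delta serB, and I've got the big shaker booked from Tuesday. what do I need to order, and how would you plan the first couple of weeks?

Order complete 15N medium (such as Celtone complete) today, plus unlabelled for trials. B95 lacks release factor 1, so the usual dense transfer into minimal medium can give plenty of protein with ordinary amino acids replacing phosphoserine. ΔserB cells also need serine, ruling out plain M9. Get Phos-tag acrylamide, MnCl2, phosphatase inhibitors, antibiotics, IPTG and purification resin too.

1. Streak the stabs now, make glycerol stocks, miniprep and sequence. Confirm TAG at 82, compatible origins and a non-TAG final stop.
2. Cotransform freshly and use Tuesday for unlabelled 50 mL trials alongside wild type. Dilute a non-inducing overnight starter 1:100 into complete medium at 37°C, adding 1 mM IPTG at OD600 0.6 to 0.8. B95 grows slowly, so allow extra time.
3. Warm expression favours phosphoserine, but sites may differ, so compare 25, 30 and 37°C. Choose by Phos-tag shift before yield.
4. Pilot labelling in week two. Check Phos-tag and intact mass before scaling up, and rebook the shaker for week three.

Ask which construct is needed, since full-length Hsp27 oligomers give poor HSQCs.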